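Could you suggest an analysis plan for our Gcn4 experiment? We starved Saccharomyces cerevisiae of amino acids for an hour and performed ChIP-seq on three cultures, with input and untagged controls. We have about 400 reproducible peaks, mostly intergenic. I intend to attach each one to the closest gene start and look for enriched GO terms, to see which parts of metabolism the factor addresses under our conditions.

Your intended approach is appropriate. Assignment by distance runs into trouble in genomes such as ours, where many peaks occupy enhancers that act across intervening genes. There, one uses supported links from unextended enhancers and sends all remaining peaks to the nearest gene. You are working in budding yeast, whose activating sequences generally lie a few hundred bases upstream of the genes they control. There is no comparable layer of distant targets to recover.

1. Remove peaks that also appear in the untagged control, paying attention to very highly transcribed genes.
2. Assign each remaining peak to the nearest gene start.
3. Inspect peaks between divergently transcribed genes, because a shared upstream region can serve both.
4. Run your usual GO test, using all genes that could have received a peak as the background.
5. Report terms at a false discovery rate below 0.05, together with the genes behind them.

Amino acid biosynthesis makes a useful positive control, given the established role of Gcn4. You need neither contact data nor an enhancer catalog.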